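A hasty reader of a protein blot may decide that a band surviving mutation of the only perfect antibody site must be spurious. In fact, antibodies to phosphorylated motifs also recognise imperfect matches. Counting only textbook examples leaves real ones out, as it can under any strict definition.

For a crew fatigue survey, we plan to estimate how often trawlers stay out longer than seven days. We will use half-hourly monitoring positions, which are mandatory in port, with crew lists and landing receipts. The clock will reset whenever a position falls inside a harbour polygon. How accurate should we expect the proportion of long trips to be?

The in-harbour position is our perfect match, and a silent stopover is the real case left out. Expect an overestimate if units go quiet in port, because two four-day trips and the rest between them become one exhausting voyage. Roughly one trip in eight can lack a starting or ending port record despite the mandate. Flags alone won't reset the clock, so proceed as follows.

1. List gaps near each port where the vessel was last inbound and next outbound.
2. Subtract the time needed to steam in and out. Split if the remainder allows a stop, using limits tuned for that port.
3. Check for a landing by that vessel on those dates.
4. Stop and restart the clock at the dock times calculated from distance and speed, then count trips over seven days.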